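Can a fair comparison pick the wrong winner? Two plasmids yield equal protein when injected into the cytoplasm of medaka eggs, yet one is severalfold better in the yolk, possibly because its promoter thrives in the surrounding layer. The standard site hides its advantage.

The enzyme APE1 seems unable to cut damaged DNA sites bearing a peptide, although it readily cuts plain ones. In a mildly acidic, low-magnesium buffer it cuts both, for reasons still unknown. Both examples mistake performance in one setting for general ability.

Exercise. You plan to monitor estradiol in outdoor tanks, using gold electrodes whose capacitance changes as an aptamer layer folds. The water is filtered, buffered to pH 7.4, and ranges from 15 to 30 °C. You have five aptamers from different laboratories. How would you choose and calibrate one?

Solution. These candidates have different origins, so any single test would flatter those best adapted to it. Aptamers replace the plasmids or damaged sites, and temperature replaces injection site or buffer. A bench winner might miss estradiol on hot afternoons.

In gel transistors, neutral cortisol evidently signals through capacitance, and that signal can vanish or invert with temperature despite continued binding, probably through altered refolding. Whether your electrodes do likewise needs testing.

Titrate three electrodes per aptamer, plus nonspecific DNA controls, at 15, 20, 25 and 30 °C. Subtract each temperature's blank and retain the sign. Sample more closely around any null, then choose a strong responder that never changes polarity in this range, or thermostat the measuring cell.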